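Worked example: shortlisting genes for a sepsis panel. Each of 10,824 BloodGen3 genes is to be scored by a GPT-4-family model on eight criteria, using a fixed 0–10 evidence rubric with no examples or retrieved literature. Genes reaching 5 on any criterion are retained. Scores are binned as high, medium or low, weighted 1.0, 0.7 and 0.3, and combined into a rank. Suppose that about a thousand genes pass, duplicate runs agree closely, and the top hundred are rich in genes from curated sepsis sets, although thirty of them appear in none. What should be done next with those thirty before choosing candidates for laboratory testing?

Check each of the thirty against evidence from outside the model before giving it a laboratory slot. Confirm the gene symbol and its aliases, identify which criteria drove its rank, and look for primary papers supporting those particular scores. Then examine independent sepsis blood transcriptome datasets for detectable expression, effect size and a consistent direction of change, ideally against both healthy people and patients with noninfectious inflammation.

The reason is that the scores reflect the model's recall, with no sources supplied. Close agreement between duplicate runs shows that the scoring is repeatable, but a mistake can repeat too. Recovering many curated sepsis genes shows that the ranking carries real information overall, without establishing any individual entry. A gene missing from the curated sets could be a sound candidate that curators overlooked, a general inflammation gene given too much credit, or a gene confused with a better-known relative.

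Would another model version have produced a different thirty? Some would probably change, especially near the cutoff, where coarse bins can turn small score differences into jumps in rank. That would matter if rank alone decided what was tested. Here the model only nominates genes, and independent evidence decides among them. A well-supported gene remains worth testing if another version ranks it lower, and an unsupported one gains little from a second model trained on much the same literature. Rescoring all 10,824 genes is therefore unnecessary for this decision.

Finally, sort the thirty into three groups. Those with verified literature and consistent patient expression join the curated genes as candidates. Those with convincing expression but little literature can go forward as exploratory candidates. Those with no convincing support in patient blood are set aside, however high they scored.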